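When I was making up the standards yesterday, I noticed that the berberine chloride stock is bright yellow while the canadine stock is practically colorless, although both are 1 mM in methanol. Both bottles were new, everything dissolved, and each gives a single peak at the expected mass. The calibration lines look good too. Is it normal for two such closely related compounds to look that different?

Yes, that's exactly how they should look. Berberine is a nearly flat cation with extended conjugation, giving absorption bands near 345 and 425 nm. The second removes violet and blue light, so the solution looks yellow. Canadine is its tetrahydro form, in which that conjugation is broken, so it absorbs only in the UV, with a band near 285 nm.

With single peaks, correct masses and good calibration lines, you can go ahead and use both. Keep them tightly capped in amber vials at −20 °C, because canadine slowly oxidizes to berberine in air and light. If that stock ever turns noticeably yellow, check it for berberine before your next calibration.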